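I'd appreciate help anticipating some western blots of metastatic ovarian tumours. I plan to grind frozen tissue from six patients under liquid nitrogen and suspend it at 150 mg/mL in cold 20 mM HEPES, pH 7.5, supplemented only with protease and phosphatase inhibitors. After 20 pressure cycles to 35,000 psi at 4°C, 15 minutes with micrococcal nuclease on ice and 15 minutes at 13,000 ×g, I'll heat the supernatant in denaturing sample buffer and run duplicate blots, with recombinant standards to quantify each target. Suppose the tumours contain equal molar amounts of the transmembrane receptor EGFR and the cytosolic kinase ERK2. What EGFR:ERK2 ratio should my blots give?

I start with where each protein sits when the supernatant is taken, because the blot only sees that fraction. Grinding and pressure cycling should break the cells well, and ERK2, being soluble, should mostly pass into the buffer. EGFR is anchored in a lipid bilayer, and I see no detergent or chaotrope in this buffer. Pressure can disrupt and fragment membranes, but it provides nothing to keep a hydrophobic transmembrane segment dissolved. The nuclease reduces viscosity at most.

That makes me worry about the 13,000 ×g spin. Large plasma membrane sheets, membrane attached to cytoskeleton or matrix, and incompletely broken tissue will pellet, taking their EGFR along. The denaturing sample buffer would solubilise it, but arrives after that pellet has been left behind. Could enough receptor stay up anyway? Small vesicles do survive this spin, so I would expect some EGFR signal. For the ratio to remain near one, however, nearly all the receptor would have to be in such vesicles, which seems unlikely for fibrous tumour tissue in plain HEPES. Losing even half would produce a twofold error.

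I also wonder about the poorer transfer of a roughly 170 kDa receptor compared with a 42 kDa kinase. Full-length standards on the same blot should largely correct for that. They cannot correct the extraction loss, since they never go through the spin, and duplicate blots will simply reproduce it.

So I expect an EGFR:ERK2 ratio well below the true 1:1, plausibly severalfold lower as a rough estimate, and varying between tumours with how their membranes fragment. To recover the true ratio, I would add about 1–2% SDS after the nuclease step and heat before clarifying, or extract in a strong detergent buffer from the start. I would also blot an equivalent share of the solubilised pellet to confirm that little EGFR remains there.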